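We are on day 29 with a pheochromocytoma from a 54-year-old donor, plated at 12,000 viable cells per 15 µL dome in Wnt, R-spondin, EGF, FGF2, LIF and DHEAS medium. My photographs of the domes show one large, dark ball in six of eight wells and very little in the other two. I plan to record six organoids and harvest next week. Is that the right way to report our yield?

Hold off, because those balls may be contracted webs of mesenchymal-looking cells, whose role is unknown. Organoids can develop outside the dome from roughly two weeks, so even your two sparse wells may be productive. This pattern has little evidence behind it yet, so check by scanning all eight wells edge to edge at 4×. Report organoids per viable cell plated, by location and day, omitting the balls. Feed by hand, checking the removed medium. Recover floating and floor-attached organoids before dissolving the matrix, and give the balls their own tube.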